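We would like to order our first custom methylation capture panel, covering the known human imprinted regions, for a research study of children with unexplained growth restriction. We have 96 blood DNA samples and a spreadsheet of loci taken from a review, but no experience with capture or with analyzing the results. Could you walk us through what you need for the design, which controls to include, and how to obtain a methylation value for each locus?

I would target the established imprinted differentially methylated regions (DMRs), use enzymatic conversion followed by capture, and pilot 8 to 16 samples before committing all 96.

For the design, the vendor needs a BED file of hg38 coordinates. Check your spreadsheet's genome build and that it lists DMRs, since whole genes dilute the signal. Compare it with Monk and colleagues' 2018 nomenclature paper and record which parental allele is methylated. Listed boundaries can split or truncate a DMR, and you cannot score what you never captured, so include short gaps between intervals at the same locus and add about 1 kb flanks. Make sure H19/IGF2, KCNQ1OT1, GRB10, MEST, MEG3, PLAGL1, SNURF and GNAS are covered, with probes for both methylated and unmethylated molecules.

EM-seq with a Twist custom panel is a good default, using about 200 ng DNA and eight libraries per capture. Aim for 100 to 200x deduplicated coverage, because changes are often mosaic. If you only need a few loci, MS-MLPA is simpler.

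Include these controls:

- Use 20 or more unaffected children's blood samples, matched for age and randomized across batches, to define normal ranges.
- Spike in unmethylated lambda and methylated pUC19, with probes for both, to check conversion.
- Run 0%, 50% and 100% methylated standards to reveal capture bias.
- Include a known Silver-Russell sample, and repeat one DNA in every batch.

For analysis, nf-core/methylseq handles trimming, Bismark alignment to the whole genome, deduplication and methylation calling. Require at least 99% conversion and keep CpGs with 30 or more reads in nearly all samples. Plot each locus in the unaffected controls, merging or extending intervals only where methylation stays near 50% and reads split into methylated and unmethylated molecules. Record any changes, fix the boundaries for all samples, and average the CpGs within each DMR, excluding the remaining flanks. Most should sit near 50%. As a starting rule, flag values more than three standard deviations and ten percentage points from the control mean, then confirm by MS-MLPA or pyrosequencing.

Methylation alone cannot separate an epimutation from uniparental disomy or a copy number change, so reserve DNA for a SNP array. Before ordering, also check that your consent covers returning clinically relevant findings.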